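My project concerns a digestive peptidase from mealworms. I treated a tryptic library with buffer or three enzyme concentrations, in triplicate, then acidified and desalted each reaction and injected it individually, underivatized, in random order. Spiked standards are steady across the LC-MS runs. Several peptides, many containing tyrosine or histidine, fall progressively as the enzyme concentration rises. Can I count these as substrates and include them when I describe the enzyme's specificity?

Yes, you can analyze them with all the others. Losses of Tyr, His or Cys peptides are suspect when reactions receive separate TMAB-NHS tags, because impurities in those reagents can iodinate or cyanylate the residues unequally between channels. You injected underivatized samples, so that source of loss is absent. Discarding these peptides would only throw away information about your enzyme.

1. Confirm the identifications from their fragment spectra, allowing nontryptic ends in the search so that products are found.

2. Align the runs, integrate the peaks, and normalize to your spiked standards.

3. Calculate cleavage at each concentration as 1 − mean enzyme intensity / mean buffer intensity.

4. Use at least 60% at the highest concentration as a working cutoff for good substrates, and 20–60% for weak ones. Require a consistent dose trend and a decrease larger than the replicate scatter.

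5. Examine rising peptides separately to locate the cut sites.

Then compare the residues around those sites with their frequency in the whole library, keeping tyrosine and histidine in the comparison.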